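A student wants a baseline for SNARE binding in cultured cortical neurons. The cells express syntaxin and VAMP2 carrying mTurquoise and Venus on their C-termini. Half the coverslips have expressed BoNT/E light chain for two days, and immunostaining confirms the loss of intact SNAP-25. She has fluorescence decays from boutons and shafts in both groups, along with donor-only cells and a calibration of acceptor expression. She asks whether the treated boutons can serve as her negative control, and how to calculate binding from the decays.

Use the treated boutons as the negative control, and subtract their value in the usual way. The justification follows from where the photons come from.

A donor with an acceptor close by decays quickly, and a free donor decays slowly. A mixture therefore gives

F(t) = a1 exp(−t/τ1) + a2 exp(−t/τ2).

Each amplitude counts donors in one state, but it also includes light left over from earlier pulses. With pulse interval T, those contributions form a geometric series that inflates the amplitude by 1/[1 − exp(−T/τ)].

Next, consider which complexes bring the tags together. With N-terminal tags, both post-fusion cis complexes and bouton-specific trans complexes count. Cleaving the third SNARE then leaves about 12–16% binding in boutons, probably as binary complexes, and spoils them as a zero. This student's tags are on the C-termini, which meet only once the two membranes have fused. Her signal is thus

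A1 = cis + background.

Two days without exocytosis allows existing cis complexes to be disassembled with almost no replacement. The treated value reduces to approximately background, and any remaining N-terminal association goes unreported. The procedure follows directly.

1. Select cells with matched, near-endogenous acceptor levels, since A1 rises roughly linearly with acceptor expression.
2. Fit two exponentials, checking the slow lifetime against the donor-only cells. It should be near 3.5 ns.
3. Unless the software already models incomplete decay, calculate b = a[1 − exp(−T/τ)] for each component.
4. Calculate A1 = b1/(b1 + b2).
5. Confirm that treated boutons and shafts both lie near the donor-only value.
6. Calculate cis = A1(untreated) − A1(treated) for each compartment.

The result should be similar in boutons and shafts. She can report it as the fraction of donor bound in post-fusion complexes.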